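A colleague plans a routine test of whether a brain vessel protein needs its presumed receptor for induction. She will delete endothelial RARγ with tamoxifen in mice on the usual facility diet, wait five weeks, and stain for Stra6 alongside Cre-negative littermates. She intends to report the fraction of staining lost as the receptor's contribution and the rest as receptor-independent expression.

The littermate controls are appropriate, but the signal cannot be divided up that way. In accumbens shell and cochlear nucleus vessels, this design gives a moderate loss, even at about seven weeks. Deleting during vitamin A depletion and refeeding for a week gives a nearly complete loss. Her calculation would miss most of the early requirement for RARγ.

The essential revision is to have Stra6 low when the receptor is removed. She should start dams on 0 IU/kg vitamin A at embryonic day 14 and continue it after weaning. Both genotypes then receive tamoxifen at four weeks, at 2 mg intraperitoneally per day for three days. Refeeding at 14,000 IU/kg runs from five weeks until collection at six. Each genotype also needs a group that is never refed, so that she can compare increases over baseline.

Scoring should follow CD31-positive vessels, because Stra6 in meningeal fibroblasts and choroid plexus epithelium does not fall with deprivation. I recommend proceeding with this schedule and reporting the outcome as dependence during one week of induction.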